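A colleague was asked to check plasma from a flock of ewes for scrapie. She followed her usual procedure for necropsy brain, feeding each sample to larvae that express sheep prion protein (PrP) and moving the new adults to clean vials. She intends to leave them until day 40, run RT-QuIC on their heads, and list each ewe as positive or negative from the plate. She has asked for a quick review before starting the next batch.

That plate could clear infected ewes. A readout established with brain cannot be assumed to work for plasma, which can harm PrP flies without yielding detectable seeding. She should track climbing and deaths throughout adulthood, including matched uninfected plasma, plasma from a confirmed case, and non-PrP flies with the same driver. A ewe is presumptively positive when climbing falls significantly faster than with uninfected plasma in PrP flies alone, even if their heads test negative. Earlier death strengthens the call. Evidence in sheep is limited, so she should confirm positives in the ewes' own tissue.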